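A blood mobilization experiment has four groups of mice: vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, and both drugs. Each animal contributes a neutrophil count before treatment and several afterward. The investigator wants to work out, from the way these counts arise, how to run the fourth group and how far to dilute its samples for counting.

Begin with a mouse whose baseline is B neutrophils per microliter. Weakening CXCR4 retention with AMD3100 adds A cells per microliter, while stimulating CXCR2 with CXCL1 adds C. The single-agent fold changes are therefore (B + A)/B and (B + C)/B, each roughly 8.

If the increments add, the combined fold change is (B + A + C)/B, or about 8 + 8 − 1 = 15. In practice, expect a little less, around 10 to 14. The pair thus gives at most about twice the single-agent response.

This arithmetic assumes that the mouse survives to be sampled, which cannot be deduced from its tolerance of each drug. Simultaneous injection at these doses can be rapidly fatal, wild-type mice included, whereas staggered injection has been tolerated. The schedule must therefore be settled first.

1. Inject AMD3100, let 20 minutes pass, and inject CXCL1 intravenously. Never premix them or give them in immediate succession. Shorter gaps and the reverse order have no established safety.
2. Try this in a few mice by your intended routes, with humane endpoints already agreed. Observe without interruption after CXCL1. Distress means stopping to reconsider dose, route and interval. This local check matters because the evidence for lethality is sparse, its mechanism is unknown, and laboratories differ in what they find.
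3. Since handling also affects counts, replace each omitted drug with vehicle at the matching time. Define time zero, for example as the second injection.
4. Measure B before dosing, then measure the absolute count N in small samples at one, two and three hours to locate the peak.
5. Dilute combination samples about twofold more than single-agent samples, adjusting from the pilot.
6. Calculate N/B for each mouse. Report N too, since a small B inflates the ratio.
7. Confirm that combination animals stay well and exceed both single-agent groups.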